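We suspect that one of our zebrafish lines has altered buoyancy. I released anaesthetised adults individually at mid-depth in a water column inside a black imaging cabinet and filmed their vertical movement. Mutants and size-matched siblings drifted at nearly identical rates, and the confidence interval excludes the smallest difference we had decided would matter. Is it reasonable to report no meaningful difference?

Yes, it is. A cabinet becomes a concern when awake fish choose their depth, because shelter can hide a mutant's tendency to dive when exposed. Your fish were anaesthetised, so their movement reflected density and drag, with no behavioural response to the surroundings. Repeating this in the open room would add nothing.

Use each fish as a replicate and report the difference in mean vertical velocity, its interval and your chosen threshold. State the water temperature and anaesthetic conditions, and limit the conclusion to passive buoyancy.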